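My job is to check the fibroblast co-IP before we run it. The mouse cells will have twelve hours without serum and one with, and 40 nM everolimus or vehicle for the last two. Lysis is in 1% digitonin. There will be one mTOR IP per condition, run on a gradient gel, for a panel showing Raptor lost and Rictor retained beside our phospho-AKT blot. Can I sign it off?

The intended panel predicts binding from what is known about signaling. But phosphorylation reflects a running contest between enzymes, and a co-IP reflects what survives lysis. I can't assume that they move together.

Here "Rictor retained" is borrowed from AKT's behavior. A single blot could miss a modest decline, and I'd accept it because it looked as expected.

In fact, under these conditions everolimus lowers both partners while S473 phosphorylation stays put, for reasons still unknown. So the plan needs changing. I'll ask for four matched biological replicates, each with starved, refed vehicle and refed drug dishes, so that I can separate a blocked feeding response from a fall below baseline. I'll normalize each partner to precipitated mTOR, express it relative to vehicle, and tell the group to expect less of both.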